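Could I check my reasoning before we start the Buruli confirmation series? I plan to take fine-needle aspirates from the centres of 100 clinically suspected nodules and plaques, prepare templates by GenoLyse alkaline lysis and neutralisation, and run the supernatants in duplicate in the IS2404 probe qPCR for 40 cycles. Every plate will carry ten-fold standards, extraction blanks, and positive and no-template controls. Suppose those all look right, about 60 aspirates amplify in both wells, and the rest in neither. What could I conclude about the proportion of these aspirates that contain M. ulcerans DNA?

My first thought is what GenoLyse was designed for: cultured mycobacteria and decontaminated sputum sediments. It relies on bacilli that open in hot alkali and on little inhibitory material reaching the reaction. M. ulcerans has the same kind of envelope, and a fine-needle aspirate contains very little tissue, only a fraction of which enters each well. Both conditions should hold.

Could haem or fat still hide positives? The blanks and standards wouldn't reveal that, since they contain no specimen. However, IS2404 occurs at roughly 200 copies per genome, so even one genome's worth should cross threshold in the low to middle 30s. A delay of a few cycles would distort load estimates but lose only the weakest positives. Widespread partial inhibition should also leave some late, discordant duplicates, and you have none. Complete inhibition remains possible in an occasional bloody aspirate, which a spiked retest would reveal, but I wouldn't expect it to shift the proportion much.

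I would conclude that about 60% of these aspirates contain detectable M. ulcerans DNA, with a 95% interval of roughly 50 to 70% if you generalise to similar lesions. A negative aspirate doesn't exclude Buruli ulcer, because the needle can miss the bacilli.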